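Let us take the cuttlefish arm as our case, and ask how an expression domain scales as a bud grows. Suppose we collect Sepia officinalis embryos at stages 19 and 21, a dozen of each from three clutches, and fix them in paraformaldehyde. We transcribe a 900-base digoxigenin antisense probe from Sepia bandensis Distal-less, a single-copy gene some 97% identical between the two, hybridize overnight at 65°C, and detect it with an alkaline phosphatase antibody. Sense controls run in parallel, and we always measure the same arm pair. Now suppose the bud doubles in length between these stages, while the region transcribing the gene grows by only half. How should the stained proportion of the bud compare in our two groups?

If we ended up with the wrong proportion despite clean sense controls, I would look first at the antisense signal, since a sense probe says nothing about whether we detected the whole domain. The borrowed probe might bind weakly, or bind another transcript. But 97% identity leaves only about 27 mismatches in 900 bases, lowering the melting temperature by roughly 3 to 5°C. A long RNA duplex should tolerate that at 65°C in ordinary formamide buffer. Other homeobox transcripts share only short, much poorer matches, and there is no second Distal-less copy. The probe also meets the same target sequence at both stages, so it is an unlikely source of a false difference.

The other step those controls cannot check is where we see the edge of the stain. Alkaline phosphatase product accumulates with time, so longer development can push a graded boundary outward, while poorer penetration of older tissue could pull it inward. To erase the expected difference, though, the older domain would have to look a third longer than it is, or the younger one a quarter shorter. These are small, exposed buds, and a bias that large is unlikely if we develop both stages together and use the same boundary criterion. Poorer penetration at stage 21 would, if anything, slightly exaggerate the decline.

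The stained proportion should therefore be smaller at stage 21, at about three quarters of its stage 19 value, because 1.5 divided by 2 is 0.75. If the stain covers 60% of the bud's length at stage 19, for example, it should cover about 45% at stage 21. The domain grows in absolute length but fails to keep pace with the bud, and your design should show that.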